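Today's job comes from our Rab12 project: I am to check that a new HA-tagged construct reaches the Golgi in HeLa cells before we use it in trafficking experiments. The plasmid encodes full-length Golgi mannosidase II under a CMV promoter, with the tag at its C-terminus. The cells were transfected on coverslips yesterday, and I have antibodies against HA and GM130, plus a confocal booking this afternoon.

Mannosidase II is a transmembrane protein, and that settles how I prepare these cells. It enters the ER membrane as it is made and travels onward in membranes, so overexpression should not build up a soluble cytosolic pool.

If I were staining overexpressed Rab12 itself, I would worry. Its cytosolic pool gets fixed in place and masks the Golgi, with a tag on either terminus. I would then briefly treat unfixed cells with cold digitonin and rinse out the cytosol first, checking against unextracted cells because labs have had uneven success with that. Here there is nothing of the kind to rinse out, and extraction would only risk losing cells or distorting organelles. I will fix directly.

1. I will rinse the transfected coverslips in PBS, along with an untransfected one to show antibody background.
2. They go into 4% paraformaldehyde for 15 minutes, followed by three PBS washes.
3. I will block and permeabilize for 30 minutes using 2.5% fetal bovine serum, 0.1% Triton X-100 and 0.2 M glycine in PBS. The Triton also lets antibodies reach the tag, which faces the Golgi lumen.
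4. Next come the HA and GM130 primaries, from different host species, for about an hour.
5. After washing, I will add fluorescent secondaries, wash again and mount.
6. I will image the channels sequentially and below saturation, including both dim and bright cells.

Correct targeting should give a ribbon beside the nucleus that closely follows GM130. A slight offset would be reasonable, as the two proteins favor different cisternae. If the brightest cells also show a lacy network and a nuclear rim, I will suspect protein backed up in the ER, confirm that with an ER marker, and transfect less DNA.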